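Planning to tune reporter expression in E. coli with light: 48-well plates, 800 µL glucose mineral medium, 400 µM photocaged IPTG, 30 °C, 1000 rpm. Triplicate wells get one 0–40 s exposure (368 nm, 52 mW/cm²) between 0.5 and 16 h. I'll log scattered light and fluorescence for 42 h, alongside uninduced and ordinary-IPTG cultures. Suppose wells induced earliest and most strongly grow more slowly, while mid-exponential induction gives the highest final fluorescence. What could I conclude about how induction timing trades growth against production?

I'll start with the light, which reaches the cells as well as the cage. The longest pulse delivers about 2.1 J/cm². DNA absorbs very little at 368 nm, and substantial killing generally takes roughly tens of J/cm² or more. A brief growth delay is possible, but it is unlikely to produce sustained slowing over a 42-hour culture. A light-only well would measure any small contribution.

Next I follow the inducer. Photolysis of the usual caged IPTG gives ester intermediates, which cells hydrolyse to IPTG and a cage fragment. Some stays caged after short pulses, which provides the dose control, and the released IPTG is not metabolised. Hydrolysis would have to take many hours, or the fragment be appreciably toxic at no more than 400 µM, to create the whole pattern. Both seem less likely than ordinary expression burden, and similar slowing with early ordinary IPTG would show that the cage is unnecessary to explain it.

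Finally, glucose becomes biomass or reporter, and reporter becomes signal. Slow maturation could undercount late production, but even the last induction leaves 26 hours, ample for usual reporters. Late cultures may have little glucose left for synthesis, but that is part of the timing effect being measured.

I would conclude that the pattern reflects a real trade-off between growth and production. Early, strong induction diverts resources while the population is small and slows its expansion, whereas late induction leaves many cells with little substrate. Mid-exponential induction combines enough cells with enough remaining glucose to give the most reporter per well. I would use that window for total yield in this strain and medium, defining it by scatter rather than clock time. It need not also maximise reporter per cell, which fluorescence divided by scatter would estimate.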